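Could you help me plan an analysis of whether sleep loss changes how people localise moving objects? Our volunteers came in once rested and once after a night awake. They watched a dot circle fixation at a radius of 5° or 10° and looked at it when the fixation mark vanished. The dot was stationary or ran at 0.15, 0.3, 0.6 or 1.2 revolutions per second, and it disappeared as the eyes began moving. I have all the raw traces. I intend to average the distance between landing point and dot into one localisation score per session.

Saccades to a revolving target land well inside its orbit at speeds that attention can still follow easily. The cause appears to involve saccade programming, so your score would count a probable motor shortfall as an error of perceived position. Decide which conditions are usable before comparing sessions.

1. Convert each condition to linear speed, v = 2πRf, with radius R in degrees and f in rev/s. Gain, or saccade amplitude divided by radius, is roughly 0.39 + 0.56 exp(−0.010v). Expect your fastest outer condition to fall about a third short.

2. Choose the lowest gain g you can accept, and calculate v_max = −100 ln[(g − 0.39)/0.56]. This is a judgement, but 0.85 is reasonable and allows about 20°/s.

3. Apply f_max = v_max/(2πR). Your ceilings are about 0.64 rev/s at 5° and 0.32 rev/s at 10°. Provisionally restrict the sleep comparison to rates up to 0.6 and 0.3 respectively. This choice matters most.

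4. Use the rested sessions as your pilot, since they bracket both ceilings and blanking the dot limited adaptation. Restore any saccades rejected for landing short. Refit the curve with observer random effects, test whether radius adds anything beyond linear speed, and adjust the ceilings. The constants and the linear-speed scaling rest on limited evidence.

5. Inspect each person's gain in both sessions. Fit peak velocity = a√amplitude to each session's stationary trials, since tiredness itself can slow saccades, and look for moving-target saccades below that curve.

6. Compare sessions on direction and amplitude separately. At slow rates, expect saccades to point roughly where the dot was 80 ms before onset, though that figure applies to a 12° radius and needs checking at yours. Direction has a standard deviation of roughly √[6.5² + (360f × 0.087)²] degrees.

To learn how sleep loss affects perceived position at the faster rates, collect perceptual reports with fixation maintained.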